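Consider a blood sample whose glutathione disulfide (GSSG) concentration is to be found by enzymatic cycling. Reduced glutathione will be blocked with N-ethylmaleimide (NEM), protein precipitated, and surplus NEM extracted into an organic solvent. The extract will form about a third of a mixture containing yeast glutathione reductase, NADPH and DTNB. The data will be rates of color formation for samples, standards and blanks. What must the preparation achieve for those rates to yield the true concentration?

Start with the signal. Reductase turns GSSG into reduced glutathione, which reacts with DTNB and is recycled. Within the linear range, the blank-subtracted rate is

v = k × f × C,

where C is concentration, k is the response in clean buffer and f is the fraction of the rate that survives preparation. Dividing by the slope of a standard curve gives

estimated C = true C × f(sample)/f(standard).

Unextracted standards have f = 1. For neutralized GSSG standards at this extract fraction, f is about one half after dichloromethane, somewhat lower after chloroform, lowest after ethyl acetate and close to one after octanol. The customary dichloromethane wash can thus halve the estimate. Its precise f in acidic blood extracts is unsettled, which rules out a fixed correction.

Two requirements follow. Standards must be processed like samples, so that f should cancel. Also, f must be large, since cancellation does nothing to lift a weak rate above the noise of the blank. Octanol meets this second requirement. The other solvents probably lower f by dissolving in the water and inhibiting the enzyme, but they might instead leave more NEM or acid behind. The argument holds under either explanation.

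The procedure is therefore as follows.

1. Dilute fresh blood tenfold in hypotonic buffer and block immediately with about 2 mM NEM for two minutes.
2. Centrifuge after adding 5 µL of 60% trichloroacetic acid per 150 µL. Perchloric, sulfosalicylic and metaphosphoric acids reduce f much more, even once neutralized.
3. Shake about 150 µL of supernatant for two minutes with 750 µL of octanol, spin for 30 seconds and remove the upper layer. Complete three rounds, with no evaporation.
4. Neutralize the aqueous layer in 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.
5. Divide each blank-subtracted rate by the slope from identically processed standards, and correct for any dilution they did not share.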